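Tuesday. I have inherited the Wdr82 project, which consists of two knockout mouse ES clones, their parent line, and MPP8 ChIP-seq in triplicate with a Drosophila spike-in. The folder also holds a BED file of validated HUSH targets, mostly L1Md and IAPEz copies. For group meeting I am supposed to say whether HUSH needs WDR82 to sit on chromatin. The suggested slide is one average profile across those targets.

That average worries me. IAPEz copies are true HUSH targets, but they also carry TRIM28, and MPP8 can bind there without HUSH. A gain on them could cancel a loss on L1Md, or pass for extra HUSH. The spike-in would only confirm that MPP8 changed.

So I need TASOR ChIP from the parent and both clones, preferably with a knock-in tag, plus a TRIM28 track.

I will rebuild the BED file from parental peaks, separating TASOR-positive from MPP8-only sites and ignoring H3K9me3 as an entry criterion. Then I will split by TRIM28, family and H3K9me3, and plot normalized log2(KO/parent) for each subunit.

TASOR decides the answer. If it drops on IAPEz while MPP8 goes up, I will write that HUSH is lost and independent MPP8 binding increases. The MPP8-only sites with TRIM28 should then go up too.

I will also book subunit westerns, a co-IP and an ORF1 blot. For now, my slide says "MPP8 binding" and marks HUSH at TRIM28 sites as undetermined.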